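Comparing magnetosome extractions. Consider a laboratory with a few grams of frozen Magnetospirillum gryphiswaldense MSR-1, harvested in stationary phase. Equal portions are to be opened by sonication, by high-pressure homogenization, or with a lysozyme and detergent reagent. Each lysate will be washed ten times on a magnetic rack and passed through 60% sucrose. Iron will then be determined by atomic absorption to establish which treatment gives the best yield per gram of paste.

An iron assay cannot tell a released crystal from iron inside a bacterium. When enzymatic treatment lyses roughly nine cells in ten, whole cells remain through all ten washes and the cushion. The product also contains more iron than a mechanically prepared one, so choosing the highest reading risks rewarding material that was never extracted.

The source of the excess is unsettled. Magnetite makes up only about 25–45% of cellular iron, so remaining cells could contribute both crystals and other iron. Alternatively, the reagent might damage magnetosome membranes and produce clumps that magnets collect better. The excess would then be released magnetite, which is why no correction based on percent lysis should be applied.

The most useful step is to lyse mechanically. Prepare a 10% (w/v) suspension in 50 mM HEPES, 5 mM EDTA, pH 7.4, and keep it at 4°C. Sonicate with a 20 kHz probe at 70% amplitude for 20 minutes, pulsing 1 second on and 1 second off, or homogenize once at 10 kpsi. Either treatment avoids the carryover visible by electron microscopy and breaks fewer chains than the reagent. Homogenization leaves a few percent of cells unlysed, yet gives about as much iron as nearly complete sonication.

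When an enzymatic or poorly lysed preparation must be included, a few clear micrographs are insufficient. Proceed as follows.

1. Determine iron per cell in the starting culture.
2. Disperse each final preparation and count cells by phase contrast alongside DNA staining, because damaged cells may have lost their DNA.
3. Add a known number of cells to a subsample and confirm that the count recovers them.
4. Multiply the cells in each preparation by the starting iron per cell. This estimates the most they could carry, without showing that they caused the excess.
5. Set that amount against the iron difference between preparations.

If it covers much of the difference, or aggregates could hide cells, re-extract mechanically. Otherwise, rank the treatments by uncorrected iron.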